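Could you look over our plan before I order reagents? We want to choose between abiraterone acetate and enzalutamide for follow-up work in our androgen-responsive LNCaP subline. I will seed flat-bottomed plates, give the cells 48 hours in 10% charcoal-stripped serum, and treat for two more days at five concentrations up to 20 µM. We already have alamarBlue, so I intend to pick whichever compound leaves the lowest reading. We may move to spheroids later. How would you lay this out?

Ranking compounds by loss of fluorescence is standard, but it assumes that treated and untreated cells reduce dye equally fast. Both of your drugs can break that assumption. I would expect readings above vehicle, increasing with dose, while DNA and ATP barely move or decline a little. You could end up choosing whichever drug disturbs the assay least.

Order a DNA quantification kit and base your choice on that, or on cell counts. Then proceed as follows.

1. Find a seeding density and incubation time that give a linear dye response. Try 3% reagent for two hours first.
2. Reserve vehicle wells in normal serum and in stripped serum. Hormone stripping alone depresses fluorescence, ATP and DNA, so only the second set is a fair baseline for your treatments.
3. Add each drug to dye and medium without cells. This catches direct reduction, but neither these wells nor an untreated calibration curve can catch a change inside treated cells.
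4. For all five concentrations of both compounds, prepare matched wells for alamarBlue, DNA and ATP. Examine them under the microscope before reading.
5. Remove background and convert each measurement to a fraction of its vehicle. Calculate R = relative fluorescence / relative DNA separately for each drug and dose. The dye inflates the DNA estimate of cell number by 100 × (R − 1) percent.
6. Repeat with fresh cultures. Where R is consistently over one, describe increased reducing activity per unit DNA. Do not infer stimulation unless DNA or counts increase, or killing without a cell death assay.

Take the size of the bias from your own plates, as the evidence covers few lines, particularly for enzalutamide. Validate again for spheroids, starting with three hours in 3% reagent. Small spheroids may show no rise and hardly respond to abiraterone acetate at all.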